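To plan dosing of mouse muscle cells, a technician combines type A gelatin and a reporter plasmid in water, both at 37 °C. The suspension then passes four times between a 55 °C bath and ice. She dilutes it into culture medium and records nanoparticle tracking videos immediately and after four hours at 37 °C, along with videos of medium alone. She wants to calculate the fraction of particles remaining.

The standard ratio of background-corrected counts applies. A 55 °C step spoils size and uniformity when it coincides with the first contact between gelatin and DNA. Here that contact occurred at 37 °C, and the later heating and chilling serve to stabilize existing complexes. She has no reason to remake the batch.

The instrument counts objects in a fixed observation volume V. If the particle concentration is C, the medium contributes a background B, and the sample is diluted D-fold for reading, the expected count is N = V(C + B)/D.

Rearranging gives C = DN/V − B, where B comes from medium incubated for the same time. The fraction remaining is therefore:

F = (D₄N₄/V − B₄) / (D₀N₀/V − B₀).

The subscripts denote hours. She should keep camera and detection settings constant so that both counts cover the same kinds of objects, and average replicate videos. She should also inspect the size distributions, since aggregation and disassembly both lower counts. She can then report F as usual.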